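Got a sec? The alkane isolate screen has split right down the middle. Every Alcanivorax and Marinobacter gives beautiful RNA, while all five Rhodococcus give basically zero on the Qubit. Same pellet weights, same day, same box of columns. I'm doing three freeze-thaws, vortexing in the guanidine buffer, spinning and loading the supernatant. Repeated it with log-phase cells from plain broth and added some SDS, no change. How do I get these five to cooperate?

Give them a high dose of lysozyme. Rhodococcus has a tough, mycolic acid-rich envelope that survives freeze-thaw, guanidine and SDS, so your RNA is almost certainly leaving with the pellet.

Resuspend about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme and incubate at 37 °C for a full hour, since brief, dilute digests can fail to open the wall. Stabilize with RNAprotect first if you're measuring expression. Add about 700 µL of your guanidine buffer with 1% beta-mercaptoethanol, then spin, add ethanol to the supernatant as your kit specifies and load. Stay with columns, as TRIzol can recover RNA poorly after lysozyme. Drop the freeze-thaws and the SDS, which is unnecessary and can precipitate with guanidine. Try one isolate with and without lysozyme to confirm it suits your kit, checking yield and rRNA bands.

For any holdouts, beat in guanidine buffer or TRIzol with roughly 250 µL of 0.1 mm zirconia beads, avoiding large steel ones, which tend to give degraded RNA. Run three 45-second bursts at 6 m/s, icing between them, or use a vortex adapter for ten minutes at full speed.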